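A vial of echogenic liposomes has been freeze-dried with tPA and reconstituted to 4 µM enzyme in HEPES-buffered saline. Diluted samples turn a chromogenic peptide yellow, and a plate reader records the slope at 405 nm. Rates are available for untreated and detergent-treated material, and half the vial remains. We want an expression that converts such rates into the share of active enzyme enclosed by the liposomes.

Add excess PAI-1 to intact liposomes and divide the surviving rate by the uninhibited rate. The reason emerges from what contributes to each slope.

Let X be exposed activity, E enclosed activity, and p the fraction of E that registers without lysis. Intact liposomes give A = X + pE. Lysed liposomes give C = X + E, once corrected for detergent's effect on free tPA.

The familiar estimate is therefore (C − A)/C = (1 − p)E/(X + E). Small peptides can reach enzyme inside these particles, and as p approaches one, this estimate approaches zero regardless of loading.

PAI-1 is a protein and stays outside. Five minutes with a fourfold molar excess removes X, leaving B = pE. When p is near one, **B/A = E/(X + E)**, so the uninhibited remainder is the quantity we wanted.

Adding 0.5% Triton before PAI-1 exposes E too. That rate, D, should collapse, and D/C is reported as background.

Laboratories disagree about how freely substrate enters, so test whether corrected C is close to A. If it is clearly larger, use X = A − B to obtain the enclosed fraction as 1 − (A − B)/C.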